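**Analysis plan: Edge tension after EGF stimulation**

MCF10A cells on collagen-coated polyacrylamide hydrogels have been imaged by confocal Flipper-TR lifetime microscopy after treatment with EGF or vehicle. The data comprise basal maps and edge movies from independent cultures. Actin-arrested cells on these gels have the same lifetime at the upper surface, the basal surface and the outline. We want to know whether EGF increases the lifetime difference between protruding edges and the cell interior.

The outcome will be mean edge lifetime minus mean interior lifetime for each cell.

This subtraction can mislead on glass, where adhered membrane reads about 0.25 ns below free membrane. Mixing of the two probably creates the high-lifetime rim seen there even at inactive edges. On our gels, however, arrested cells read the same above, below and at the outline. There is no such rim to remove, and trimming the border would discard the membrane we want to measure.

We will identify protruding segments from the movies, with treatment labels hidden. The edge region will cover the outer 2 µm of those segments, and the interior region will be a central basal patch of fixed area. Photon thresholds and lifetime fitting settings will be identical in both groups.

Differences will be averaged within each culture, and the EGF effect will be reported in nanoseconds with a 95% confidence interval, using cultures as replicates. A larger difference after EGF will be read as consistent with greater tension at protruding edges relative to the interior.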